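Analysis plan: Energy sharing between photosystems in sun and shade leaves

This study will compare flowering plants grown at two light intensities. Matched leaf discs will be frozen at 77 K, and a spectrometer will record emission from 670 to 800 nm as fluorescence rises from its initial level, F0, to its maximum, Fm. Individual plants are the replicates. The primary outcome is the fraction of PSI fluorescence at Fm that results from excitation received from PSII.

The PSI wavelength will be chosen from the data. Direct PSII emission imitates spillover, and its slowly declining tail persists after the PSI band has fallen away. Neither the PSI peak nor the far edge of the spectrum is therefore the cleanest channel. At 760 nm, PSII can supply a tenth to a fifth of Fm, inflating the outcome by roughly 0.1.

1. All discs will receive 30 minutes of weak far-red light before freezing. This establishes State 1, which makes the tail easier to see and gives more spillover than State 2.

2. For each species and growth condition, we will extract the Fm spectrum and calculate R = (Fm − F0)/Fm at 690 nm and at 10 nm intervals from 730 to 780 nm.

3. The minimum of R will define the PSI channel. This is the central decision, because PSII light raises R and the lowest value identifies the least contamination. We expect about 750 nm.

4. We will estimate the remaining PSII share, γ, by least squares over 730–780 nm, using γ(λ) = (a + bλ)/Fm(λ) and R(λ) = γ(λ)R690 + [1 − γ(λ)]RI. The unknowns are a, b and RI, the Fv/Fm of pure PSI emission. Refitting with a gently curved, declining tail will show model dependence.

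5. A fit will be accepted only if it reproduces the trough, places RI below every measured R, and keeps γ between zero and R(λ)/R690.

6. At the chosen channel, the outcome will be S = [R(λ)/R690 − γ]/(1 − γ). We will also tabulate S for γ from 0 to 0.20, and intrinsic PSI fluorescence, Fm(λ)[1 − R(λ)/R690], which is independent of γ.

We assume purely PSII emission at 690 nm, wavelength-independent Fv/Fm for each photosystem, and constant intrinsic PSI fluorescence during induction. Evidence for the trough covers few species, and γ is inferred, so any group difference that vanishes under plausible γ values will be reported as unresolved.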